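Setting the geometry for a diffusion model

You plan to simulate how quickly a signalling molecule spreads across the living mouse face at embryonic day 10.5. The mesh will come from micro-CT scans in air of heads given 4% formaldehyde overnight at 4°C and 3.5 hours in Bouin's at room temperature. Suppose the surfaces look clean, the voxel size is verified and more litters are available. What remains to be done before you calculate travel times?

Calibrate the heads against fresh embryos before using any distance from the mesh. This preparation can shrink them by roughly a quarter in linear size and change their form. Diffusion time scales with distance squared, so predicted times could be little more than half what they should be. A correct voxel size cannot catch this, and the effect differs between labs, so measure your own.

1. Lay six to ten freshly dissected embryos under buffer next to a scale, and photograph the views your model depends on. Repeat after formaldehyde, after Bouin's and after scanning.

2. Move and reshoot several to find your measurement error.

3. For each embryo, calculate r = final size / fresh size. Separately, match the images for size and look for changed proportions.

4. If r is consistent, start by dividing mesh distances by it. A ratio of centroid sizes is already linear, so take no cube root. Use separate values for stages or genotypes that behave differently.

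5. If proportions change enough to affect the prediction, rescaling will not rescue the mesh. Fix new embryos in 4% formaldehyde plus 5% glutaraldehyde in phosphate-buffered saline, overnight at 4°C, and give them 1 hour in iothalamate meglumine at room temperature. This shrinks and distorts less, with comparable surfaces. Avoid 1% glutaraldehyde, which can keep size without keeping shape in air.

6. Calibrate the new preparation too. If troublesome distortion persists, try supporting the specimen and handling it more gently, then measure again.

If fresh litters fall through, label the geometry as fixed. Dividing side-view centroid size by 0.735 gives a rough fresh estimate for your schedule, provided you state the factor, but it may not hold for a three-dimensional mesh. Present travel times as living values only after calibrating the geometry.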